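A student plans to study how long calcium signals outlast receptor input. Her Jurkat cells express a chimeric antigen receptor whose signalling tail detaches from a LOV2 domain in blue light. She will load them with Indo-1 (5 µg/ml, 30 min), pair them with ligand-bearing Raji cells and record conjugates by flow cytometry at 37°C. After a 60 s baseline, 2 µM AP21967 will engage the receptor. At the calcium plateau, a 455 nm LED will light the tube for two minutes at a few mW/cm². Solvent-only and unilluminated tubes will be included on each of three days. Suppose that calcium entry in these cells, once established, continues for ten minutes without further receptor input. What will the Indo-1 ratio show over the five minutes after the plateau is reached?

I start with what Indo-1 reports, which is cytosolic calcium, set by the balance of entry and removal. Light should detach the signalling tail within seconds, but if established entry continues for ten minutes regardless, that balance should barely change over five.

Could blue light itself suppress the flux and imitate receptor shutdown? A few mW/cm² for two minutes is roughly 0.2 to 0.6 J/cm². I would expect acute disruption of calcium handling to need a considerably larger dose, so this seems unlikely.

I also wonder about optical interference. Indo-1 absorbs in the ultraviolet and hardly at all at 455 nm, so bleaching should be negligible. The LED lights the sample tube, away from the detection point, and each conjugate is measured only once, so neither stray light nor the ultraviolet laser should create a false decline.

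I therefore expect the violet-to-blue ratio to stay near its elevated plateau throughout the two lit minutes and the following three, tracking the unilluminated tube, including any gentle drift. Solvent-only cells should stay near baseline. To attribute that flat trace to persistence, she should confirm that the LED works by showing that illumination begun before AP21967 prevents the rise.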